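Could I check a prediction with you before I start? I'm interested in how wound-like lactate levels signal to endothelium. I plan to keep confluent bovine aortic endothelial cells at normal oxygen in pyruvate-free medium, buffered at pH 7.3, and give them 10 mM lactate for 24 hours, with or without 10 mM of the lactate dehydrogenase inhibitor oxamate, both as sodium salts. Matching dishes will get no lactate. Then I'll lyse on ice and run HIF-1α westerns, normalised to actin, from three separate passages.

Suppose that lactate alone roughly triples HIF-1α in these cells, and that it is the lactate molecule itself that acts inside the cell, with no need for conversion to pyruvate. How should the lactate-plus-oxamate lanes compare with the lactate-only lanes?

They should look about the same, with HIF-1α roughly threefold above untreated cells in both. Oxamate inhibits the interconversion of lactate and pyruvate, and on your assumption the signal doesn't need that step.

The thing I'd wonder about is entry. Oxamate is a small monocarboxylate, so it could compete with lactate for its transporters and reduce the signal without acting on the dehydrogenase at all. But it would have to keep intracellular lactate low for most of a day. Transport normally brings lactate close to equilibrium within minutes, and partial competition mainly slows that approach. Where the concentration settles depends largely on external lactate and the pH gradient, so even severalfold slower uptake would matter little by 24 hours.

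Oxamate will also reduce the cells' own lactate production, but with 10 mM outside, the medium is effectively a large reservoir that keeps them supplied. And the extra sodium salt adds only about 20 mOsm to roughly 300, which I wouldn't expect to undo a threefold response.

Your dishes without lactate will show whether oxamate shifts the baseline by itself, so run those on the same blot as the other treatments and compare the actin-normalised values within each passage. With three westerns, I wouldn't read much into a difference such as 2.7-fold versus 3.2-fold.

The useful contrast is with the alternative mechanism. If lactate had to become pyruvate to stabilise HIF-1α, effective dehydrogenase inhibition should pull the combined lanes down towards the oxamate-only level. If lactate acts directly, as you propose, the induction should survive.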